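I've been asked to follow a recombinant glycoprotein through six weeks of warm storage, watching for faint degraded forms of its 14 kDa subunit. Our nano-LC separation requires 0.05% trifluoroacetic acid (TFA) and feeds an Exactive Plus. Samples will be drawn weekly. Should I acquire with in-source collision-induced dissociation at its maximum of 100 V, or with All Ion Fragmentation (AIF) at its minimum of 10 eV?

I'm tempted to rank these by their numbers, but they control different processes in different places. Such settings share no scale, and the bottom of one range can do more than the top of another.

The work I need done is knocking TFA off the protein. On this instrument, 100 V in the source can leave adducts at about 30%, no better than nothing. Satellites of abundant forms could then bury early degradation products, and I'd call the material stable for too long. AIF at 10 eV leaves about 3%, probably because its gas-filled cell passes energy to the ions more efficiently. That evidence is narrow, so I'll confirm it on the starting material.

Halving TFA or mixing it with difluoroacetic acid wouldn't remove adducts. A complete swap plus AIF nearly would, but my separation rules that out. I'll therefore choose AIF at 10 eV. Before storage begins, I'll compare triplicates with it on and off, looking for smaller 113.993 Da satellites and no extra sialic acid loss at 291.095 Da, which I could mistake for degradation.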